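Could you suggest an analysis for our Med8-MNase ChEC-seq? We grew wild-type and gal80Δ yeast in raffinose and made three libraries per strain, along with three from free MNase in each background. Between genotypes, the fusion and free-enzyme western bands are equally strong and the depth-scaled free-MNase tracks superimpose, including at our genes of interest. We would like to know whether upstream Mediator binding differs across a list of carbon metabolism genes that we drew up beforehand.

A quick ranking of fusion counts would mistake some easily cut promoters for strongly bound ones, so use your free-MNase libraries as the denominator in the ordinary way.

That division becomes misleading when a mutation changes how much free enzyme is made or how it cuts, because movement in the control then reads as a change in binding. Such data call for an internal reference at transcription end sites. Your protein levels match and your control tracks coincide, so you have no reason to switch.

1. Count signal over the 500 bp upstream of each transcription start site, taking strand into account.
2. Convert to counts per million, confirm that the triplicates agree, and average them.
3. Set aside windows whose control counts are too sparse for a stable ratio.
4. Compute log2(Med8-MNase / matched free MNase) for each genotype.
5. Subtract the wild-type value from the gal80Δ value, and compare the two enrichment distributions across your gene list.

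A reproducible positive difference indicates greater Med8 enrichment in the mutant. Confirm any promoter central to your argument by ChIP.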